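**Keeping fluorescent cells recognizable for laser capture**

When you laser-capture fluorescently labeled cells from fresh-frozen tissue, a reporter that looks clear in paraformaldehyde-fixed tissue can vanish. In fresh-frozen mouse brain sections that are air-dried and passed through ethanol and xylene, soluble GFP and mCherry become undetectable, as does lipid-anchored farnesylated GFP. A fixed pilot can therefore mislead. The standard optogenetic fusions eNpHR3.0-YFP and ChR2-YFP still outline the somata and dendrites of dentate granule cells, so they can guide capture by shape.

The signal survives because the fluorophore is fused to the transmembrane protein: in dried, frozen and thawed HEK293 cells, mCherry disappears while ChR2-mCherry stays visible. Soluble reporters probably leak out through damaged membranes, though the responsible step could be freezing, drying or time spent thawed.

When morphology matters, use a direct fusion, starting with eNpHR3.0-YFP or ChR2-YFP. Label sparsely enough to distinguish dendrites; about 10% of granule cells works. One working protocol, run immediately before capture, is to air-dry 10–12 µm sections on glass for five minutes, then use 75%, 95% and 100% ethanol for 30 seconds each and xylene for one minute.

If you need only somata, pilot your existing reporter before switching to a nuclear or transmembrane one. Soluble tdTomato and, more diffusely, EGFP can still mark somata in mouse brain with carefully optimized handling. Embed tissue fresh, because snap-freezing before embedding causes considerable tdTomato loss. Barely warm sections onto precooled slides, keep them frozen, then pass them rapidly through 70%, 95% and 100% ethanol and xylene. Copy this whole procedure before varying its parts, and don't assume that it preserves dendrites.

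To check your reporter, process adjacent sections of freshly embedded tissue both ways, and confirm expression in tissue perfused with paraformaldehyde before freezing. If that sample is also dark, troubleshoot expression and imaging first.

Fusion retention holds for a few multipass proteins, and the outlines distinguish neurons from non-neuronal cells. Check first with other tissues, membrane slides, other anchors or closely related neuronal subtypes. These fusions are functional channels or pumps, so don't assume that they leave your transcripts unchanged.

Soluble reporters remain suitable for imaging paraformaldehyde-perfused tissue or live cells, and standard processing is fine when anatomy or a stain guides capture.

If the air-dried section shows what you need, change nothing. If only the section kept frozen shows distinct somata, use that handling for soma capture. If neither does and shape is irrelevant, pilot a nuclear reporter or a transmembrane fusion. If the dendrites you need are missing, pilot a transmembrane fusion.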